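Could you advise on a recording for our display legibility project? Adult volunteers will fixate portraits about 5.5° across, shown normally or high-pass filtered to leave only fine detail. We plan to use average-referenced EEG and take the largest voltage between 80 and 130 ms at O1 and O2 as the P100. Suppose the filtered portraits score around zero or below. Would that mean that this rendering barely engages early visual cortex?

That score would not establish a weak response. Small, fixated high-pass faces can peak negatively at O1, O2 and Oz with your reference, so your maximum might not represent a P100 at all.

Plan to score both renderings at PO7 and PO8. Inspect their separate traces at all five electrodes, since merging them can conceal a reversal. Labs disagree on these effects, including which rendering peaks sooner or higher, so presume neither. Once both show positive lateral peaks, compare them in a shared window containing both, going beyond 140 ms if necessary.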